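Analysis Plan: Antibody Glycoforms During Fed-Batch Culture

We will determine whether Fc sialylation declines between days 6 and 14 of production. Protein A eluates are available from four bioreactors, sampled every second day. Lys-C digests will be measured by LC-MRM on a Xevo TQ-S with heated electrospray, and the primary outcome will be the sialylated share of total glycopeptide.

Glycopeptides can shed sialic acid while the spray dries, so insensitivity to cone voltage does not establish that they survive intact. Before measuring samples, we will jointly vary desolvation temperature, desolvation gas flow and, secondarily, capillary voltage in a factorial design with replicated center points. We will minimize F = D/(D + P) while retaining adequate signal. P is the sialylated parent's area, and D is its coeluting product lacking one sialic acid, resolved from the native form. Since supporting evidence is narrow, cone and offset will also be screened against F.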